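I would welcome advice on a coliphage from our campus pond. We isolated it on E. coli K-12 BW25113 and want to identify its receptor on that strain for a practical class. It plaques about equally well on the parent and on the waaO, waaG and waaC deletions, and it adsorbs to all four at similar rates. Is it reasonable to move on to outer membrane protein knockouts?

The usual approach is to shorten the core and look for a protein receptor if infection survives. Its flaw appears in hosts with O-antigen, where truncation also strips off that coat and may open a protein route unavailable in the parent. Such hosts call for a branch-sugar deletion that preserves O-antigen.

BW25113, however, is a K-12 strain and already makes no O-antigen. Your deletions had no coat to remove, so the ordinary reading holds. The deleted sugars are unnecessary for infection, and your adsorption measurements give no sign that they help attachment.

Go ahead with the knockouts, starting with common receptors such as ompC, ompF, ompA, lamB, fhuA, btuB and tsx. Titre one stock on each, and divide by its titre on BW25113. Measure the fraction bound as 1 − (supernatant titre / cell-free control titre), using your existing conditions. Where a deletion reduces both binding and plaquing, supply the gene on a plasmid. Recovery of both supports that protein as the receptor on your class strain.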